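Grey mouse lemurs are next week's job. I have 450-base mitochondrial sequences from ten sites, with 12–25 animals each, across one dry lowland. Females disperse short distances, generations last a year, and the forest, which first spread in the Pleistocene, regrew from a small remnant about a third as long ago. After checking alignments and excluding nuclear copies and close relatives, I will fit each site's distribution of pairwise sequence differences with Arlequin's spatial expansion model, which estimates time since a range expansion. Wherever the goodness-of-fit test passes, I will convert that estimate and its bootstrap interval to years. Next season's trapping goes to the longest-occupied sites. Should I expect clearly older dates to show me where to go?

Nuclear copies and close relatives could distort the distributions, but you are removing both. An uncertain mutation rate or generation time would rescale every site equally, so neither would alter your ranking. What matters more is which event each date measures.

Trace two animals' maternal lines backwards from one site. Because females move little, the lines often meet locally and recently, giving nearly identical sequences. Otherwise they wander apart and are unlikely to meet until the range shrinks back to the remnant. Those pairs create the peak that dates the expansion. Their differences accumulated all the way back to that shared source, regardless of when their ancestors reached your site. Early and late colonised sites therefore estimate largely the same regional event.

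Your forest's history could nevertheless produce very different dates. If a few maternal lineages survived in the remnant, pairs drawn from different ones trace back further, potentially to the original Pleistocene spread, and carry about three times as many differences. A site that happens to hold two such lineages can be fitted to the older peak, while its neighbour is fitted to the younger. Founder effects and local drift help decide which site gets which, and even a recently settled site can receive both. The remnant area might retain more lineages, but one locus cannot reliably separate that from chance or later mixing.

Your statistical checks would not expose this. With 450 bases and 12–25 animals sharing a genealogy, the fit test has little power to reject the model. The bootstrap simulates under that fitted model, so even intervals that do not overlap could just reflect different peaks being fitted.

So no, I am fairly sure that clearly older dates would be an unreliable guide, and they risk sending you to sites that merely inherited divergent lineages. Use the sequences to describe the lowland's shared history, and choose next season's sites from independent evidence of where the forest persisted.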